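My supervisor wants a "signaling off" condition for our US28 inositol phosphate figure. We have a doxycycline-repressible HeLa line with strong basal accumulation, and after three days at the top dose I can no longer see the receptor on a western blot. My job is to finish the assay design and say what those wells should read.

I must add cells with no US28 gene and let them define "off." An empty lane cannot do that, because a trace of this receptor can drive considerable signaling without ligand. Losing nine tenths of the protein may only halve the signal, and undetectable amounts can stay well above background.

I will normalize counts to total incorporated label and report (repressed − receptor-negative)/(untreated − receptor-negative). The residual's size is uncertain for our clone, so I will measure it. If we need zero activity, we need a knockout.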